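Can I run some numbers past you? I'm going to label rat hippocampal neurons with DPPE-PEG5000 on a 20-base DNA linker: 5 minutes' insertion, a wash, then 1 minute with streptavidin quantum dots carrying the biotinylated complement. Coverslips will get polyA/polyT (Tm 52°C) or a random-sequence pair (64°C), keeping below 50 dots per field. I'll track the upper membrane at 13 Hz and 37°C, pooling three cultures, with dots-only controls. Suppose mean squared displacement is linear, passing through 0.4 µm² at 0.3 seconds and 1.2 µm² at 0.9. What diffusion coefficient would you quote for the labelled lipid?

Let's follow the label from the solution to the plot. DPPE inserts into the outer leaflet, the wash removes most uninserted material, and the dot hybridises to the exposed DNA. Dots stuck directly to cells should show up in our dots-only controls, while free dots move too quickly to track at 13 Hz.

Could the sequence change the motion? PolyA/polyT can pair out of register and is less stable, but both melting temperatures are well above 37°C. If a duplex does separate, the dot leaves, shortening the track without slowing it. Both linkers have the same length and essentially the same charge, and sit beyond a PEG spacer. Most drag comes from the membrane, which is roughly a hundred or more times as viscous as water. We would need substantial sequence-specific sticking to change mobility, and nothing here suggests it. We can compare the two sets before pooling.

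Next, one dot could capture several lipids or be internalised. Sparse dots don't guarantee single attachment, but drag depends fairly weakly on anchor size, and brief labelling followed by prompt imaging limits uptake. Substantial trapping over our time window would also tend to flatten the curve, which stays straight.

Finally, the camera turns positions into displacements. Localisation error and motion blur mainly shift the intercept, so we use the slope. That is (1.2 − 0.4)/(0.9 − 0.3), or 1.33 µm²/s, and the line extrapolates to zero. On a reasonably flat upper membrane we lose little motion by projection, so MSD = 4Dt applies.

We would quote about 0.33 µm²/s for the lateral diffusion coefficient of the quantum-dot-labelled DPPE at 37°C, measured over 0.3–0.9 seconds, and expect essentially the same value with either linker.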